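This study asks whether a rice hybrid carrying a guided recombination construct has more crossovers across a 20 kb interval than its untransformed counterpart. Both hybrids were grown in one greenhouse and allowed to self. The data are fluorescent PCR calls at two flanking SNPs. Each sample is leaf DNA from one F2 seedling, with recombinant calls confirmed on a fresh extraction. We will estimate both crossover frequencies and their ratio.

False recombinants can rival true ones when pollen nuclei are typed over short intervals, which calls for subtracting the rate in mixed parental pollen. Here each recombinant is an individually confirmed plant, so that correction does not apply.

We will divide recombinant chromosomes by twice the number of genotyped seedlings, since each represents two meioses. We will then report the ordinary test-to-control ratio with a 95% confidence interval. Because targeted stimulation has a mixed record across laboratories, any increase will be retested in the next generation.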